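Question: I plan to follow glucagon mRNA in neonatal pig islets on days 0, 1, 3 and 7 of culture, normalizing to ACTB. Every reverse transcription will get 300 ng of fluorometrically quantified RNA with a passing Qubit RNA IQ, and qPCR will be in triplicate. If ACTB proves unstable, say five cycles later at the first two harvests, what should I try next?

Best answer: Uneven loading is the standard suspect, but you are fixing the input mass. Notice instead that your control would be shifting with sample history, in material certified by an indirect test. Equal amounts need not be equally usable, and a score that overlooks deterioration leaves the control taking the blame.

At perfect efficiency, five cycles means 32 times less amplifiable template. Early islet RNA is often badly broken, probably by RNase from leftover acinar cells. Shopping for a flatter reference gene could turn that loss into a false rise in glucagon.

A passing IQ doesn't rule this out, because it can accompany severe degradation and poor amplification in these islets. Assume that days 0 and 1 have an electrophoretic integrity number (RIN) near 2 to 3 until you measure it.

Run every sample on a TapeStation and plot raw ACTB Ct against RIN. Drop samples below 5, and begin at day 3 if the earlier harvests fail. Reconsider ACTB only if it still drifts among samples with similar RINs of 7 or more.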